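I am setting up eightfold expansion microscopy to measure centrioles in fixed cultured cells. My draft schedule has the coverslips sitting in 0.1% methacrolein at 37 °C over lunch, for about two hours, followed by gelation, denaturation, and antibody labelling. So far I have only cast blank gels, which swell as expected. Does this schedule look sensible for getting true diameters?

Shorten that incubation to 7–10 minutes, keeping your concentration and temperature. Remove the solution as soon as the timer rings, give two or three five-minute PBS washes, and only then cast the gel.

Prolonged anchoring holds dense structures back, probably by overfixing them, even while the gel swells normally. Expect rings about 15% narrower at 20 minutes and a third narrower by three hours. Going much shorter also reduces diameter.

Support for this window is thin, so verify that expanded diameter divided by known native diameter equals your gel factor.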